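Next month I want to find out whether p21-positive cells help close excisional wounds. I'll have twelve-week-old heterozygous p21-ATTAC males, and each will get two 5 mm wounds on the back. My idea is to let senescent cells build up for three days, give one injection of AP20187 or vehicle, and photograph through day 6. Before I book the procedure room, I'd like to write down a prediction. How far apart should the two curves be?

I should predict no significant separation, even if the cells matter. A day 3 dose has no significant effect through day 6 in young males of this line. And p21 protein appears at mouse wound edges within 3 hours, so I have no need to wait days for it.

Moving the injection may not be enough. One dose before wounding delays early closure in homozygotes, but not significantly in heterozygotes like mine. Perhaps one copy makes too little caspase, or perhaps both genotypes respond and small groups reach significance unevenly by chance. Findings vary from lab to lab, so I need to see what my own colony does.

First, I'll randomize mice to 2 mg/kg AP20187 or vehicle, given intraperitoneally 3 hours before wounding. If I can get homozygotes, they'll run alongside with their own controls.

Second, I'll photograph at wounding and on days 1, 2 and 3, expressing each area relative to its starting size and averaging the two wounds per mouse. With both genotypes, I'll test directly whether the drug effect differs between them. One significant result beside one nonsignificant result wouldn't establish that.

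Third, I'll dose and wound a separate, full-sized cohort and stain for p21 protein 24 hours after the injection. I'll count dermis and epidermis separately. I expect partial depletion, and pooling could hide a dermal drop behind unchanged keratinocytes.

Those counts will settle the breeding. If my heterozygotes show clear dermal depletion, similar to any homozygotes, I'll keep them, and a closure null could then be real or reflect small groups or surviving cells. If they deplete poorly, I'll try homozygotes on the same regimen. If neither depletes, I'll go through group size, drug, dose, delivery and assay. If homozygotes lose clearly more cells, I'll breed homozygotes.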